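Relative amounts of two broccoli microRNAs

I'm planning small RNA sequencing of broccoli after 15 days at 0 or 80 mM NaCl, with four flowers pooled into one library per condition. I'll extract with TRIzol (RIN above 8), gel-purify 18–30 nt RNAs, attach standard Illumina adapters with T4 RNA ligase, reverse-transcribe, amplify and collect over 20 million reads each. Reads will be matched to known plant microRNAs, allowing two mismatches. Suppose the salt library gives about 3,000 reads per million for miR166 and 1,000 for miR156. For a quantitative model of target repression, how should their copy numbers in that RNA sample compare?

At 20 million reads, you would have roughly 60,000 reads for miR166 and 20,000 for miR156, so counting noise is below 1%. Having one pooled library limits conclusions about the salt response, but it does not affect a question about this particular RNA sample.

The difficulty is that reads per molecule differ between microRNAs. T4 RNA ligases favour certain end sequences and certain ways in which the RNA folds with the adapter. With standard fixed adapters, equally abundant microRNAs can give counts that differ tenfold or even a hundredfold. Plant microRNAs also carry a 3′-terminal 2′-O-methyl group, which reduces ligation further. These biases largely cancel when you follow one microRNA across conditions, but they remain when you compare two different sequences, however deeply you sequence.

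For your model, measure both by stem-loop RT-qPCR against standard curves of synthetic, 2′-O-methylated RNAs covering the main variants. The threefold read ratio does not tell you the copy number ratio, and miR156 could even be the more abundant of the two.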